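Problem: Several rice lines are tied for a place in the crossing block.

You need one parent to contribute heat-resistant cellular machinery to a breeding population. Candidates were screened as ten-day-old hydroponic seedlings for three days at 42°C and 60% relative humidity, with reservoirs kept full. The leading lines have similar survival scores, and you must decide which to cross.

At 42°C, air at 60% humidity is strongly drying. Over three days, shoots can dehydrate fatally above full reservoirs, so your leaders may simply conserve water best. Before crossing, retest them beside a sensitive control at both 60% and near-saturated humidity. Expect more survivors in humid air despite reduced evaporative cooling, and choose a duration that still kills some plants. A shrinking lead over the control implicates water retention. Favor the parent whose lead persists, since that suggests additional protection. Evidence covers few genotypes, so confirm dehydration by measuring leaf water content.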